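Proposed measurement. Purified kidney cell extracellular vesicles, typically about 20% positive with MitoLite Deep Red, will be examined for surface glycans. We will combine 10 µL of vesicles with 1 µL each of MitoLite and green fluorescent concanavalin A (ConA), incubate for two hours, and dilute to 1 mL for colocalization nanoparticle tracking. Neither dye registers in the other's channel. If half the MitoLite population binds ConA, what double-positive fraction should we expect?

Colleague's review. Most readers will ask about spectral bleed-through, which the stated channel separation rules out.

My concern is that a staining frequency known for one dye is being carried over to a mixture. Labels that are optically distinct, and aimed at different molecules, can still interact on the particle itself. Arithmetic based on their solo performance then fails.

On paper, half of 20% gives 10% of all particles. In practice, I would be prepared for close to none, since MitoLite detection can all but vanish when ConA is present from the outset. Hindered dye access and quenching are both candidate explanations, and neither is proven. The authors could end up dismissing an overlap that really exists.

I suggest keeping the volumes but separating the additions. Incubate with MitoLite alone, dark and at room temperature, then introduce ConA without washing and continue to two hours overall. One hour is a reasonable first guess for the delay. Even then, up to about a third of the MitoLite positives may be lost, so a result somewhat under 10% would be compatible with the hypothesis.

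Evidence across vesicle sources is thin, so measure that loss in this material. Split a preparation among no dye, each dye alone, both together and both in sequence, with concentrations and exposure times matched. Express each channel's count as a fraction of the scatter count, and set it against the corresponding single stain before quoting any double-positive figure.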